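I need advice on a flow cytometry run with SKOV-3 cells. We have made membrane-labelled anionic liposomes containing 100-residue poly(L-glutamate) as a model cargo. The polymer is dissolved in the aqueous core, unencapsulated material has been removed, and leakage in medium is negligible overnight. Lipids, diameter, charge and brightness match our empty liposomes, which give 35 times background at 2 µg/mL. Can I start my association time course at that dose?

Yes, start at 2 µg/mL. The time to budget extra lipid is when long poly(L-glutamate) chains are packed onto the outer surface by their ends, where they can hinder contact with cells. Your polymer is in the core and stays there. The cells meet the same membrane as they do with empty liposomes, so a signal near 35 times background is a sensible expectation at the same incubation time.

Calculate the lipid needed as concentration × volume per well × number of wells, and add your normal allowance for handling losses. For each time point, set up replicate wells with loaded liposomes, empty liposomes and no particles. Wash and harvest them in the same way, gate on live single cells, and keep the detector settings fixed.

Subtract the fluorescence of untreated cells and plot the remainder against time. Describe the result as liposome association, since the membrane dye reports particles on the surface as well as inside. It does not tell you whether the cargo has been released.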